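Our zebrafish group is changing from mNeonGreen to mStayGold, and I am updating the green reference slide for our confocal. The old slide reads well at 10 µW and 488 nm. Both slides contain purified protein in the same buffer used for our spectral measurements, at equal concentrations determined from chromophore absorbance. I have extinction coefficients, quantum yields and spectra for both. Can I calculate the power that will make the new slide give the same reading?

Yes, the usual calculation applies. It becomes unreliable when an animal has to make the protein, because folding, maturation and persistence then affect signal. In day-old zebrafish expressing codon-optimised membrane markers, mStayGold only matches mNeonGreen, StayGold-E138D gives about half the signal, and mBaoJin is dimmer too. There the benefit is photostability, and power should come from brightness normalised to a co-injected reference.

Your slides hold equal concentrations of mature chromophore, under the conditions in which you measured the spectra. The amount of fluorescent protein is already known, so you need no embryo correction or red reference.

For each protein, multiply the extinction coefficient at 488 nm by the quantum yield and by the fraction of emission your detection band collects. If you have only the peak coefficient, scale it by the relative excitation at 488 nm. Divide the mStayGold product by the mNeonGreen product to get B, and use 10 µW/B, staying below saturation.

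Keep imaging depth and detector settings unchanged, and confirm with one background-subtracted image. Label the setting as applying to the slide only.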